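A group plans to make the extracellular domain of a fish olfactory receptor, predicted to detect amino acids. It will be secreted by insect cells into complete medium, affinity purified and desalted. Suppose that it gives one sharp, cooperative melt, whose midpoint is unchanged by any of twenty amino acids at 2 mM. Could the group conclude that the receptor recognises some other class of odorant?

Misfolding is the obvious objection, but a sharp, cooperative melt argues for a folded domain.

The weaker point is that the test compounds are also present at an earlier stage of the procedure. An input carried forward from one stage can leave nothing for a later dose to do. Some rhinoceros stem cells, for instance, need no second dose of the growth factor BMP4 to become germ-cell precursors, possibly because the first was sufficient. That doesn't make the factor irrelevant to them.

Here the first dose would come from the culture medium, which bathes the secreted domain in amino acids for days. If one stays bound, the reference melt is that of a complex, and the group could abandon the correct class.

The conclusion must therefore wait. In the structurally related bacterial solute binding proteins, a true ligand can produce no shift at millimolar concentration, yet give about 10 °C after exhaustive dialysis. Carryover is the probable explanation, although equilibrium theory would predict some shift regardless. That is reason to check the fish domain, without assuming that it behaves alike.

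The group should dialyse it against four successive buffer changes with strong agitation, then repeat the same twenty compounds at 1–2 mM with 20–40 µM protein. A lower starting melting temperature and a new shift would support carryover. If it stays flat, they should check occupancy by mass spectrometry before turning to other odorants.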